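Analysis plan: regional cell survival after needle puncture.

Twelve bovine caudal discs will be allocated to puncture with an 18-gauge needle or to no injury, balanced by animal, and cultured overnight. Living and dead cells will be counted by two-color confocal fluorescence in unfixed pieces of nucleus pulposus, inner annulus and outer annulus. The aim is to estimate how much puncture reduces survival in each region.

**Preparation.** All 3–5 mm pieces will receive 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C. Otherwise, calcein may leave viable outer annulus cells unlabeled while ethidium stains normally, mimicking nearly complete regional death. Labeling will follow in 1 mL serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 (1 hour, 37°C, dark). Pieces will be washed twice and imaged at once.

**Acceptance.** A freshly dissected disc must exceed approximately 85% viability in each region separately. Only this control can expose missed live cells, and failure will suspend interpretation until dye penetration is resolved. A second disc, snap-frozen and thawed twice and then held at 56°C for 24 hours, must read near zero. Both will determine the microscope settings.

**Outcome.** Viability is 100 × green/(green + red), from at least three fields per piece, excluding dissection damage. Punctured and uninjured discs will be compared within animal and region.

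**Limitations.** Support for this preparation comes from one laboratory. Killed pieces will be counted with and without digestion, because losing red cells would inflate survival.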